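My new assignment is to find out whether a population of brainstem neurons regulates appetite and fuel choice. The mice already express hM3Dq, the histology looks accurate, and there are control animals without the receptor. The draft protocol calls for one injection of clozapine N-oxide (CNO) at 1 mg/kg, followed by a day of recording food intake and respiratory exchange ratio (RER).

Suppose both readings fall. What else could explain that? A mouse sliding towards torpor would give me the same pair of results, and a routine CNO dose can stimulate brainstem cells enough to cause it. Good targeting and clean controls offer no protection when the intended neurons are themselves responsible.

So the main change I need is weaker activation, with evidence that metabolism holds up. Once the mice have had three days to settle and three baseline days, I will give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Each session needs hourly energy expenditure, as suppression may last just a couple of hours, plus body temperature at 0, 2 and 24 hours. I should log room temperature too, since cool housing encourages torpor.

My working dose will be the smallest effective one that leaves expenditure and body temperature at vehicle levels. It may be near 0.03 mg/kg, although that figure has narrow support and my own titration must decide. Anything from doses that cool the mice gets reported separately from the appetite and fuel conclusions.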